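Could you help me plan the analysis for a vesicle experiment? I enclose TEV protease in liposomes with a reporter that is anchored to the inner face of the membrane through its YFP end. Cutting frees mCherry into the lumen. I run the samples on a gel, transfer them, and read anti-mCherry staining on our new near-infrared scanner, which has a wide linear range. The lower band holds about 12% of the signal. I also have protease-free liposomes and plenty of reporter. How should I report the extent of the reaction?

For now, call 12% the product's share of the signal and say that cleavage may be far greater. A blot can register free mCherry much more weakly than its parent fusion, enough to understate cleavage fivefold or more. A linear scanner only measures the antibody bound to the membrane, so it cannot fix this. Most of your reporter could be cut.

1. Start with the other side of the cut. Probe the same samples with anti-GFP to detect YFP. For each antibody, calculate P/(P + U), where P is product signal and U is uncleaved signal. A much higher YFP value points to missed mCherry. Agreement is less reassuring if the fragments are similar in size, since both could be lost alike.

2. Load equal amounts of reporter from treated and protease-free liposomes, and calculate 1 − U(treated)/U(control). This compares the precursor with itself, although it is noisy at low cleavage and includes nonspecific degradation. Be suspicious if the precursor loses far more signal than the product gains.

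3. Digest some reporter completely and run it beside an equal amount of intact reporter, on the same membrane as your samples. Calculate k = P(fully cleaved)/U(uncleaved), then correct each sample with f = P/(P + kU). If k were 0.1, your 12% would become about 58%. If k is near 1, your original ratio stands.

4. Confirm the answer without a transfer. Permeabilize the liposomes gently enough to keep the precursor anchored, and image how much mCherry fluorescence escapes. Protease-free liposomes give the background loss. Alternatively, scale FRET loss between uncleaved and fully cleaved controls.

The evidence for this bias covers few blotting conditions, and poor transfer is only a suspected cause. Measure k with your own antibody and membrane, then report the corrected fraction alongside the YFP and release estimates.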